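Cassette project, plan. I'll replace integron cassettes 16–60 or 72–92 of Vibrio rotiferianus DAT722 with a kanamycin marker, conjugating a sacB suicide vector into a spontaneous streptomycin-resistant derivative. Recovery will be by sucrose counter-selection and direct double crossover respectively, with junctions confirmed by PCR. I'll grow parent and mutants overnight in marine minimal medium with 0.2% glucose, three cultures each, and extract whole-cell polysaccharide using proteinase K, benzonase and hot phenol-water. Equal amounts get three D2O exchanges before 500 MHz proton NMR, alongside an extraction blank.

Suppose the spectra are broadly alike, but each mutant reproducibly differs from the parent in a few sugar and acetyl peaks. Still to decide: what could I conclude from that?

The main alternative to weigh is that the strains picked up something else during construction. At roughly 0.001–0.003 mutations per genome per generation, over perhaps 100–200 generations, you'd expect about 0.1–0.6 per lineage. If a few percent affect polysaccharides, that is around a 1% chance per mutant, and far less for both independently. Phase variation can be faster, so I'd note any opaque or translucent colony switching, but neither recovery route obviously selects for it. The streptomycin mutation is shared, provided your comparison parent is the resistant derivative. The marker is common to both mutants, but an aminoglycoside-modifying enzyme is an unlikely source of altered polysaccharide.

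I'd also consider what runs out overnight. Your 0.2% glucose is about 11 mM, enough for roughly 1 g/L of dry cells at most, and will probably be exhausted before harvest. A much slower mutant could be caught at a different stage and contain more or less glycogen, which a whole-cell extract can include. However, carbon exhaustion limits storage, and glycogen would give a recognisable glucan pattern, including a signal near 5.4 ppm, without acetyl peaks. With comparable growth and final densities, this is a weak explanation for selective changes in both sugar and acetyl signals. Unequal loading would simply scale the whole spectrum.

You could reasonably conclude that replacing either cassette region modifies the composition or substitution of the cell's extractable polysaccharide while leaving its bulk makeup similar. Altered sugar decoration, acetylation or proportions of existing polymers would all fit. The spectra would not identify the responsible cassette, show that its product acts directly on a sugar, or assign the change to capsule or lipopolysaccharide. Those claims would need fractionation with two-dimensional NMR, and smaller deletions or complementation.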